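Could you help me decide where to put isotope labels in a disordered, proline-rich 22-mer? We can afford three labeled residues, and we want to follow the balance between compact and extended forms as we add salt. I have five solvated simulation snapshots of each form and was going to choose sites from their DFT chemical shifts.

Choose sites with UCBShift-X first, since empirical predictors discriminate better and cost less. Score all nuclei, regardless of type, as the gap between state means over the pooled standard deviation. Fill gaps in coverage with continuum-only DFT. At five snapshots, explicit waters wipe out most separation, even though amide proton shifts improve.

Labs report mixed outcomes, so first calculate several preselected residues with and without waters, retaining them where useful separation persists. Then order labels at up to three residues whose nuclei score highest above 3.29.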